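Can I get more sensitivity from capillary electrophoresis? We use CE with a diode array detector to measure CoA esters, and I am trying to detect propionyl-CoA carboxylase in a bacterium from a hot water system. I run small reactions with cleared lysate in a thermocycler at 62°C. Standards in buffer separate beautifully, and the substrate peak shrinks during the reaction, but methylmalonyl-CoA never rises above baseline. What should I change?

Most people would lengthen the injection or the incubation, but neither is likely to help much if the product is hydrolyzing. In hot lysate, methylmalonyl-CoA can settle at a tiny concentration while free methylmalonate builds up. Your detector sees CoA's adenine, so it misses that acid just as an HPLC detector would. Switching to succinate is unreliable too, because the thioester may split before the mutase gets it.

**Look for labeled methylmalonate first.** Prepare 100 mM Tris, pH 7.8, containing 5 mM ATP, 5 mM MgCl₂, 5 mM dithioerythritol, 1 mM propionyl-CoA and 40 mM NaH¹³CO₃. Add lysate, incubate at 62°C, and quench at 0, 5 and 10 minutes. Run one parallel series without ATP and another without propionyl-CoA.

Blow the samples dry with nitrogen. Don't heat them in acid, or you may lose the label as CO₂. Add equal volumes of MTBSTFA and dry acetonitrile, give them 30 minutes at 70°C, and take them to a GC-MS.

You want the [M−57]⁺ fragment, which moves from m/z 289 to 290 with one ¹³C. Inject methylmalonate and succinate standards, since you need retention times to tell these isomers apart. The unlabeled standard also gives the natural contribution to subtract from 290, around 24% of 289. Corrected label should grow with time and need both ATP and substrate. Don't quote a specific activity without measuring recovery, leftover thioester and downstream products.

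This approach isn't widely validated, and whether enzymes or plain chemistry cause the hydrolysis is unsettled. Check your system by putting your thioester standard into hot lysate and fitting its decay constant, k. CE can see only (1 − exp(−kt))/(kt) of the product made steadily over time t. If the standard lasts, your missing peak has another cause. If it goes but no methylmalonate appears, look further down the pathway.

To claim that cells use this route, grow them on propionate with 10% uniformly ¹³C-labeled. Carboxylation plus extensive citric acid cycling puts label mainly into M+1 and M+2 of protein alanine and aspartate, while the methylcitrate cycle gives abundant M+3 alanine. Back that up with extract activities and comparative proteomics.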